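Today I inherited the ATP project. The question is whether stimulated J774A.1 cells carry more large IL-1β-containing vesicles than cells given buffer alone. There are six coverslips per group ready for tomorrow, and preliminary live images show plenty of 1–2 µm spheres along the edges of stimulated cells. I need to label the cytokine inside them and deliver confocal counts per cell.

My reflex would be 0.1% Triton X-100, but that could leave handsome cells with nothing on them to count. Fixed vesicles can let go at only 0.01% SDS plus 0.004% Triton, so I need about a seventh of that.

I'll fix with 4% paraformaldehyde in PBS for 45 minutes at 37 °C, rinse softly, and take transmitted-light counts. Adding 150 µL of 0.1% SDS and 60 µL of 0.1% Triton to 9.79 mL of PBS gives me 0.0015% and 0.0006%, respectively. The coverslips get 8 minutes in that at room temperature and one slow PBS wash. My 5% serum block, hour-long antibody incubations and later washes will contain no detergent.

In the z-stacks I'll score labeled vesicles over 0.5 µm that lack DAPI signal, and note what fraction of cells have any. Roughly half could be gone by then, so my figures will mean "at least this many." Recounting in transmitted light will show whether both groups, handled identically, kept similar proportions. The recipe has little validation behind it, so I'll check the signal against isotype and no-detergent controls.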